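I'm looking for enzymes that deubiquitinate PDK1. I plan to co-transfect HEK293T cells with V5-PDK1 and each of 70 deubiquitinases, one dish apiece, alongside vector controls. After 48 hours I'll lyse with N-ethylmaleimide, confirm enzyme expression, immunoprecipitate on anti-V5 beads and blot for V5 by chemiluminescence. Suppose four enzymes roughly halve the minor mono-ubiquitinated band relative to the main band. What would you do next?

The obvious reading is that four enzymes remove ubiquitin from PDK1. Taking a ratio within each lane helps, since it largely cancels differences in loading and bead recovery.

It doesn't cancel background subtraction on a faint band, saturation of the main band, or variation between dishes, and you have 70 single measurements. As a rough illustration, if ratios typically scatter by a factor of 1.5, about one in 20 to 25 inactive enzymes would appear to halve the band. That is around three false hits, close to your four. Tighter scatter would make them much more convincing, so look at the spread among the vector controls and the other 66.

Next I would retest all four in at least three independent transfections, with vector controls on the same gel and both bands in the linear range. Include catalytically inactive versions, then take reproducible, activity-dependent hits into knockdown and purified-enzyme assays.

For now you have four candidates, any or all of which could be noise. The retest decides which deserve further work.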